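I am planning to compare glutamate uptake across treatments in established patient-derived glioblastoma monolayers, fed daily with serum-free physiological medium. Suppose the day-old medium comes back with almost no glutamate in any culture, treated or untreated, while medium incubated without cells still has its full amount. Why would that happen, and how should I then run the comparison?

It would mean that the cells had used the whole supply before you sampled. The medium provides only about 100 µM glutamate, and some patient-derived monolayers in serum-free Plasmax clear that within about three hours of a medium change. Fast and slow cultures then reach the same final reading, and a 24-hour average is too low by roughly eightfold or more. On daily feeding, such cells probably go about 21 hours with hardly any extracellular glutamate.

Why they clear it so quickly is unsettled. Astrocyte-like transport through SLC1A2 is one candidate, although SLC1A3 or another carrier could do most of the work. A time course will not tell these apart, and the plan is the same for all of them.

1. Establish your own timing, since laboratories have not all found the same behaviour. Keep your normal density, volume and feeding routine, and measure glutamate at 0, 1, 3 and 24 hours. Run cell-free wells with the same coating in parallel.
2. Choose the sampling window from that curve. If glutamate is nearly gone within hours, and only where there are cells, regard each feed as a pulse. If it lasts longer or settles at a plateau, add points that cover the decline. Any culture in which it stays plentiful and changes steadily can keep its endpoint.
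3. For fast cultures, sample every treatment several times in the first three hours, for example at 0, 15, 45, 75, 120 and 180 minutes. This approach has been used in practice, though not formally tested against endpoint rates.
4. Fit a line to the first, roughly straight part of the decline, using readings comfortably above the detection limit. Sample sooner if too few qualify.
5. Measure cell protein and calculate net uptake as (cell-free slope − culture slope) × volume ÷ protein. Using µM per hour, mL and mg gives nmol per hour per mg.
6. Report any rate from an emptied well as "at least" that value, and judge your treatments by their initial slopes.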